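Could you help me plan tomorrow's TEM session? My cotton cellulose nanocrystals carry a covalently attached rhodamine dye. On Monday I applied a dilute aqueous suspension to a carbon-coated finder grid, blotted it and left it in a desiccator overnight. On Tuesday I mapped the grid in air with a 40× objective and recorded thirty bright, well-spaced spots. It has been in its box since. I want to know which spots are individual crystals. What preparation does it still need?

Take the grid to the TEM as it is, and use the map you already have.

Correlation becomes unreliable when crystals are photographed wet and dried afterward, because the receding water can move and clump them between images. That is a common difficulty with GFP, which dims sharply on drying, and it is the reason for depositing such samples in about 1% gelatin. Your grid spent a night in the desiccator before you mapped it, and the rhodamine was bright in air. Any rearrangement during drying was over before the first picture, so gelatin would add nothing.

Start at low magnification, find the recorded squares, and use an asymmetric finder mark to establish whether the view is rotated or mirrored. Go to each position and confirm it from the pattern of its neighbors. Then increase the magnification and count the crystals there, keeping the dose low because cellulose damages easily. Avoid washing or staining the mapped grid, and finish any further fluorescence imaging before exposing it to electrons.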